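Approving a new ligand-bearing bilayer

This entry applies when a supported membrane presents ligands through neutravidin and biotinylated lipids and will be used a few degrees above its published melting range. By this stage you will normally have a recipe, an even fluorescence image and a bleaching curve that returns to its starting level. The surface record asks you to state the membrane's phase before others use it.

1. Make the recipe, neighbouring compositions and a fully fluid reference with matching support, anchor fraction, temperature and protein loading, so that differences reflect composition.
2. Above all, take 3 µm atomic force micrographs at working temperature before and an hour after adding protein. Binding can apparently create gel nanodomains, which bare-lipid data cannot reveal.
3. Briefly bleach a uniform circle of labelled protein, of radius w. Calculate D = 0.224w²/t from the half-time t, and R = (final − postbleach)/(prebleach − postbleach). You need both because anchors bypass invisible domains and still recover fully.
4. Plot both against composition to locate the fluid plateau. Lower D with R near one suggests obstacles, while a fall in both indicates fluid becoming disconnected.
5. Scan the coated reference and test whether warming reversibly erases patches, since protein clusters can resemble domains.
6. Approve single-phase use only well inside your measured plateau, because the evidence comes from one lipid pair and linker. With fluorescence alone, record that ligands are mobile and nanodomains remain possible.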